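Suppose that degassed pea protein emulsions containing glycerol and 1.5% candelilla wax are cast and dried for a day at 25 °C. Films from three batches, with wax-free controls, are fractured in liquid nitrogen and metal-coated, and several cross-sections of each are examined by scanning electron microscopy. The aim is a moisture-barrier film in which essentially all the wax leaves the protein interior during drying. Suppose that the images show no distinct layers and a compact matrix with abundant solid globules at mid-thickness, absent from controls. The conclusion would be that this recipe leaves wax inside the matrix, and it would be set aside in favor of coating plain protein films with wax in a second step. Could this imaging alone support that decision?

Electron microscopy of a metal-coated fracture records shape rather than composition. The decision therefore depends on whether anything other than retained wax would plausibly produce abundant solid globules at mid-thickness.

Air bubbles would leave hollows, and the emulsions were degassed. Protein particles, glycerol-related features, frost and coating artifacts should also appear in the wax-free controls. Wax might induce some protein aggregation, but explaining the images that way would require it to create abundant globules and then withdraw almost completely. Candelilla wax melts near 70 °C, so at 25 °C it is expected to persist as solid particles that become trapped as the matrix thickens. Surface wax could conceivably be carried inward during fracture, but at liquid nitrogen temperature it is brittle and would yield stray chips rather than abundant globules. Several sections from three batches also make an unrepresentative field unlikely.

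The images could nevertheless miss something real. A thin surface layer of wax might go unresolved, so the absence of distinct layers does not show that no wax migrated. Nor does morphology measure water vapor permeability, and a film with dispersed wax might still be a useful barrier.

Neither limitation affects the stated criterion, which is that essentially all the wax must leave the interior. An abundant interior population fails that requirement whether or not some wax also reached the surface. Any wax dispersed too finely to see would only add to the amount retained. Chemical mapping or permeability testing would thus describe the film further without being expected to change the verdict.

The imaging alone supports the decision. The recipe can be set aside and the two-step coating pursued as planned.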